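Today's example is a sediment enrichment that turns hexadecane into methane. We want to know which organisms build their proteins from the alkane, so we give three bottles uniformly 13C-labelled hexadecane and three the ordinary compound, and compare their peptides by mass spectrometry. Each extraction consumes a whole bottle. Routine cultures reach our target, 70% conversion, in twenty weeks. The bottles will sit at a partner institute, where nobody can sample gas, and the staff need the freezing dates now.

You might say week twenty for everything, since carbon isotope effects are only a few percent. But that figure doesn't tell you how a community grows on nearly pure 13C. On hexadecane it can run many weeks late. You would get weakly labelled peptides and a control at a different growth stage, and a better spectrometer won't undo that mismatch.

We want equal conversion, and since we can't watch for it, we spread our bets. Freeze the controls at 0.9, 1 and 1.15 times the usual duration, meaning weeks 18, 20 and 23. Put the labelled bottles later and further apart, at 1.05, 1.4 and 1.7 times, meaning weeks 21, 28 and 34. The earliest is there in case nothing slows down.

When the bottles arrive, measure residual hexadecane before extracting protein. Conversion is one minus the fraction remaining. Compare the bottles that agree most closely, and be wary of exhausted ones, where cross-feeding spreads the label.

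The evidence is thin, the cause is unknown, and those multipliers are judgements. Next time, use the timings your own labelled bottles give you.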